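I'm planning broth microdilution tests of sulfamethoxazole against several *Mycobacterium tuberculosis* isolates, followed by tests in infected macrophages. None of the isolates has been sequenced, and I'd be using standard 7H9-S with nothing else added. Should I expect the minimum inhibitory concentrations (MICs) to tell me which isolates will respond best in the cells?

They may not, if any isolate has defective MetH, the B12-dependent methionine synthase. Vitamin B12 sharply sensitizes such strains to sulfamethoxazole, and your broth lacks it. An isolate can look unremarkable on the plate and still be vulnerable in macrophages.

Since you don't know their MetH status, test each isolate once under three conditions: your current broth, broth with 0.3 mM B12, and broth with B12 and 1 mM methionine. The last shows how much of any shift methionine reverses. Use 10,000 cells per well, read with MTT after a week at 37°C, and trust a condition only if its no-drug wells grow.

Put a known MetH-intact strain through the same test. Given plenty of B12, defective strains can be more than a hundred times as susceptible as intact ones, although your isolates may differ. You need activity against intact strains before making claims about the species.

Where B12 makes no difference, stay with your usual broth. Where it cuts the MIC at least fourfold, report both values, sequence metH, and take that isolate into macrophages alongside the intact control.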